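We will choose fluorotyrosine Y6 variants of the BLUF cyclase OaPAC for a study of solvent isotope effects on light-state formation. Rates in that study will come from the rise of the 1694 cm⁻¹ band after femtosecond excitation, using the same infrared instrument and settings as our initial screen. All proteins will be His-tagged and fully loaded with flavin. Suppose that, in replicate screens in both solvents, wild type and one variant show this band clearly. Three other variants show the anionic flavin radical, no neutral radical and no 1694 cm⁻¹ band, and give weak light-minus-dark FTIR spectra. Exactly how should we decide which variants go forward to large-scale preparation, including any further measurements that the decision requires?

What matters for your selection is whether a protein gives a rise at 1694 cm⁻¹ that can be fitted in both H2O and D2O, because the isotope effect is the ratio of those two rates. A missing band need not mean a missing light state. The three negative variants might form it in low yield or beyond your time window, and fast dark recovery could weaken their steady-state FTIR spectra. However, the study will use the same instrument and settings, so a light state hidden from the screen would stay hidden. Even finding light-stimulated cyclase activity would not give you a rate.

Could the negatives simply be poor samples? Flavin loading is complete, the tag is common to all the proteins, and the anionic radical shows that excitation and electron transfer occur. The absence of the neutral radical fits a photocycle that stalls before proton transfer. Fluorination might instead shift the product band, but a shift alone should leave a substantial FTIR difference spectrum. Larger preparations would give you more protein with the same behaviour.

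For the positives, the obvious concern is that water absorbs strongly near 1645 cm⁻¹, while deuteration can move flavin carbonyl bands. Your replicate screens already show the band clearly in both solvents, which settles that. Having only one variant limits what you can say about trends with tyrosine acidity, but adding proteins with no measurable rise would not extend the series.

Take wild type and the one variant with a clear, reproducible 1694 cm⁻¹ band in both solvents to large-scale preparation, and leave out the other three. No further measurements are required. I am confident in this choice because the screen directly tested the measurement your study will use.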